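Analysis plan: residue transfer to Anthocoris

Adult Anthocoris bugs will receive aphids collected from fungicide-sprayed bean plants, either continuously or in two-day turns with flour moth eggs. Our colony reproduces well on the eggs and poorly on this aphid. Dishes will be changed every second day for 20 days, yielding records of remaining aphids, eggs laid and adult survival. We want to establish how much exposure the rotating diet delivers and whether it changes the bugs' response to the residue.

Exposure will be calculated from aphids actually consumed. We will define B as consumption per two days on aphids alone, r as consumption per aphid period in the rotation divided by B, and f as the fraction of time aphids are available. Relative intake is then r × f. Assigning half exposure from the calendar would assume that egg-fed bugs become as hungry as permanently undernourished ones almost at once. They are more likely to sit out much of each aphid period on their reserves.

The supporting steps are as follows.

1. We will confirm the difference in food quality by comparing fecundity on each food alone. A large gap predicts strongly reduced aphid feeding.
2. For planning, r will be 0.3, giving 0.3 × B aphids per period and about 15% of continuous intake overall. Any added treatment offering both foods together will start from 0.1. Aphids will be supplied in surplus, and cultures sized for the number supplied.
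3. Reference groups will receive aphids only, eggs only, no prey, or eggs alternating with no prey. If the last matches the aphid rotation in performance, we will conclude that aphids contribute little nutrition. Half of each rotating group will begin on each phase.
4. The planning ratios come from a single different predator and diet, and the role of reserves is inferred. A pilot spanning several cycles will therefore supply our own r. Every aphid treatment will receive equal numbers, with live aphids and dead predators recorded at each change. Predator-free dishes will correct for escapes and natural deaths.
5. Relative intake will stand in for relative dose only if aphids are emptied to a similar degree across groups.

A smaller effect under rotation will not be attributed to tolerance if reduced feeding can explain it. Continuous aphid feeding will remain the worst case, and the rotation will not be presumed harmless.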